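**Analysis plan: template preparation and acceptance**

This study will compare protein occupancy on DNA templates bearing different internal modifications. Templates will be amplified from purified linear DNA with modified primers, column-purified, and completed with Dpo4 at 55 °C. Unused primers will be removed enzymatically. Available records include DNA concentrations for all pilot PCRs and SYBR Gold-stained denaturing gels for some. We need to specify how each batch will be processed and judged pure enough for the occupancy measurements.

Most workers would first add Exonuclease I to the bypass mixture and score disappearance of the primers. That criterion can pass contaminated batches. During digestion at 37 °C, Dpo4 can extend transiently paired primers into nuclease-resistant dimers, which also depletes the primer band.

We will therefore assign processing from the gel of each PCR product. Direct digestion will be permitted only where primers are undetectable. Batches with visible primers or no gel will be column-purified immediately after bypass, removing polymerases and dNTPs, and adjusted to 1X ThermoPol. Brief heating is not an acceptable substitute, given Dpo4's thermostability.

Digestion will use Thermolabile Exonuclease I (0.5 µl per 100 µl, 37 °C, 4 minutes). Samples will then be iced, placed in a preheated 80 °C block for 1 minute, and column-purified with two washes.

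Since no safe primer concentration is known and the evidence is qualitative, every batch will be compared before and after digestion by native and denaturing PAGE. Acceptance requires full-length template without primers or new shorter species. Failures will be gel-purified or remade.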